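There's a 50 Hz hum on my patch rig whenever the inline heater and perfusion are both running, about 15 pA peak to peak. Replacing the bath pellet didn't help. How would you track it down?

The likeliest cause is the perfusion line carrying mains pickup from the heater into the bath, followed by a ground loop through the heater controller.

With a pipette in the bath and solution flowing, watch the trace while you switch the heater off, then unplug it from the wall. Hum that disappears on switching off suggests pickup from the element or its supply. Hum that only goes on unplugging suggests a ground loop. Next, briefly stop the flow, or interrupt the inflow and outflow in turn, to find which fluid column carries it. Don't leave the heater running without flow.

For pickup, connect the heater's shield to the amplifier's signal ground, shorten the tubing to the bath and wrap it in grounded foil. Put drip chambers in the inflow and waste lines to break the fluid columns. For a loop, power the controller from the amplifier's strip, disconnect its output to the digitiser and remove duplicate ground wires, but never the mains safety earth.

Lift the bath thermistor out too, since cracked insulation can inject hum, and clean off any salt bridging the chamber and stage.

If it persists, unplug the heater and measure between its saline-filled channel and its electrical pins. Continuity to the element means it needs replacing. A water-jacketed line will keep you recording meanwhile, and is preferable to a notch filter, which distorts synaptic currents.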